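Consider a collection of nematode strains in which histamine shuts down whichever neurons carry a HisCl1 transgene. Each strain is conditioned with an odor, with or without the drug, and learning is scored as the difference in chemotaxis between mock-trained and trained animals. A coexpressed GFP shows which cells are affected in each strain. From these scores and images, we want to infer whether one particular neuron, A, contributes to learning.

A learning score reflects what the unsilenced cells can accomplish. Suppose either A or a group B suffices. Write a = 1 when A is active and a = 0 when it is silent, and define b likewise. Relative learning is then

L = 1 − (1 − a)(1 − b).

A perfectly specific driver sets a = 0 but leaves b = 1, giving L = 1. An irrelevant neuron would give the same answer, so the cleanest strain cannot settle the question.

Changing a from 0 to 1 changes L by 1 − b. A's contribution therefore appears only while B is silent, which dictates the procedure. First, retain a broadly expressing strain whose learning fails on histamine. Next, restore a = 1 by expressing sense and antisense HisCl1 RNA from a second promoter overlapping in A. Verify the knockdown's reach by targeting GFP with that promoter. Finally, measure learning on histamine again. Recovery implicates A.

This model is idealized. Rescue does not identify B, and incomplete silencing by the specific driver could also explain its normal score.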